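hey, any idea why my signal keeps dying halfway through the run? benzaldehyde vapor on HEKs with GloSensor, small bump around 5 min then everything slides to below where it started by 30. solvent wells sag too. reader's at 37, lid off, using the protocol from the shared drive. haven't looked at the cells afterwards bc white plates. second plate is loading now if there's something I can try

My best bet is evaporation with the lid off at 37, plus the plate warming up, since GloSensor gets dimmer as temperature rises. For the second plate:

- Turn the heating off now and run at room temperature if the reader cools in time. Otherwise, prewarm the plate with its lid on for 15 to 20 minutes. Either way, wait for a flat baseline before adding odor.
- Fill unused wells and the gaps between wells with water, and keep the lid on until exposure.
- If the protocol has you remove medium before exposure, leave 50 µL of loading mix per well, assuming 96-well plates. A thinner layer tolerates less evaporation and can weaken the vapor response.
- Read for ten minutes uncovered without benzaldehyde, after airing out the reader. A sag there points to temperature or drying, or to pH drift if your medium is bicarbonate buffered. In that case, switch to HBSS with 10 to 20 mM HEPES or CO2-independent medium, keeping the substrate in.
- If it only sags after odor, try tenfold less benzaldehyde. The vapor reaches solvent wells too, so they don't rule out toxicity.

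Afterwards, check the liquid levels and add 10 µM forskolin to a few wells. A strong rise means the cells and substrate are still working. If it's weak, run a clear plate next time so you can see the cells.

If the drift persists, expose in a closed, humid box at room temperature for five to ten minutes, then read straight away against vector controls.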